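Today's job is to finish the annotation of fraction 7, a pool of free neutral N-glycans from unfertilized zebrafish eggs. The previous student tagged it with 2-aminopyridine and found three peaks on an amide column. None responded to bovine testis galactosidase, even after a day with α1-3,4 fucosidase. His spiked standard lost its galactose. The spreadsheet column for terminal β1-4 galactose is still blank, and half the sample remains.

Failure of both enzymes makes me suspicious. Plain Lewis x should have lost fucose and then galactose. If another galactose sits β1-4 on the Lewis x galactose, however, neither enzyme gets started, and a glycan ending in exactly the residue I want looks negative. His standard only proves cleavage of galactose from GlcNAc.

I'll spend the first aliquot on masses, using [M+H]+ = 162.053 × Hex + 203.079 × HexNAc + 146.058 × dHex + 97.076. With one core GlcNAc, two plain Lewis x antennae would give 1808.69. Ions at 1970.75 or 2132.80 would suggest one or two caps, although mannose weighs the same. A Hex2HexNAc1dHex1 antenna fragment in MS/MS would strengthen the case without proving linkage.

Next I need a β1-4-specific galactosidase that demonstrably cuts a known capped glycan. I'd run it before the fucosidase and again afterward, checking each mass loss against inactive-enzyme controls. If I can't validate one, I'll seek authentic standards or methylation analysis and NMR.

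For today, the cell reads "resistant, unresolved." It becomes "absent" only if I exclude the residue from all three peaks.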